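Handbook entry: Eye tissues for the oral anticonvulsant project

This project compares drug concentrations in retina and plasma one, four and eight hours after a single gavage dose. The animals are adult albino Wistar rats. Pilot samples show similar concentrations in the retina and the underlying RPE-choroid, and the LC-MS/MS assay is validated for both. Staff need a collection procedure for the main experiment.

Fresh dissection is the standard approach, and its weakness is that a little RPE-choroid stays on the retina. That matters when melanin concentrates a drug behind the retina, in which case 90 minutes in 10% formalin helps separate the layers. These albino rats lack that melanin, and the pilot shows no steep gradient, so dissect fresh as usual.

1. Collect blood and any ocular fluids at euthanasia, before enucleation, so that sampling times match and the globe keeps its shape.
2. Open the eye promptly without fixative. Fixation would gain little here and can lower albino tissue readings by up to about half.
3. Remove the cornea, iris-ciliary body, lens and vitreous, because they would distort the sample's weight and drug content.
4. Ease the retina free, accepting trace carryover. The bias factor is 1 + f(R − 1), for contaminating fraction f and concentration ratio R, so there is almost no error when R is near 1.
5. Weigh and freeze the tissue immediately to limit drying and degradation.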